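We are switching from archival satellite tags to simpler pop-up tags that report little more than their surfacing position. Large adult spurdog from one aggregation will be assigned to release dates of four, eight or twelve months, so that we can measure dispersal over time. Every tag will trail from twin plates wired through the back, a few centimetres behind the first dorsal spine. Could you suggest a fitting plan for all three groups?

Fit every group with the leading wire through the cartilage at the base of that spine, bringing the plates forward to suit. These tags still drag, and wires in muscle alone can work free in roughly six to seven months, jeopardising both later groups.

Dissect an equally large carcass to find a route that avoids the hard spine and backbone. Follow it with a hollow needle, feeling for firmer tissue, and run the rear wire parallel through muscle. Experience with this anchor is scant, so examine early pop-ups for attached plates, which suggest pull-through.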